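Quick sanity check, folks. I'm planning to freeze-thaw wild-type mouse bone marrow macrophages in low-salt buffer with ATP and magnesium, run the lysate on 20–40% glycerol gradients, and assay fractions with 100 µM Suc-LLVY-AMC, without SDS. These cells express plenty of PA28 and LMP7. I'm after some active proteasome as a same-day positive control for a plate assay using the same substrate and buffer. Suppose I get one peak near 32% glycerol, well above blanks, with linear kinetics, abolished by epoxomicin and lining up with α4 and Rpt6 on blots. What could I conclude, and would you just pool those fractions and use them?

At 100 µM, a 100 µL well holds ten nanomoles of substrate, against probably a picomole or less of proteasome. Substrate is in vast excess, and cleaving just a few percent gives micromolar AMC, which is easy to read. A linear signal well above blanks is what I would expect from a useful amount of stable enzyme.

Other proteases can cut LLVY, notably calpains and some lysosomal enzymes, and macrophages are rich in proteases. But those are mostly tens to around a hundred kilodaltons, compared with about 700 for the 20S core and 2,000 or more for doubly capped particles, so they should remain near the top of the gradient. A deep peak that tracks α4 and disappears with epoxomicin leaves them no meaningful share of the signal.

The composition of that peak is less certain. Rpt6, together with ATP, magnesium and the absence of SDS, fits 19S-capped proteasomes. PA28 adds only about 200 kilodaltons and can stay attached in low salt, so hybrid particles could sit within the same peak and contribute disproportionately to peptide cleavage. LMP7 and constitutive β5 both cut this substrate, and their cores would sediment together. I therefore could not attribute the rate to pure 26S or to one catalytic subunit. Yet every one of these species is an active proteasome, which is all the positive control requires, so separating them would change nothing about its use.

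That leaves carryover and decay. Ten microlitres of the pool in a 100 µL well brings about 3% glycerol, and the fractions will already have shown activity with their glycerol present, in the same buffer and with the same substrate. Pooling across the peak only averages those activities. A few hours on ice in roughly 30% glycerol should cost little beside a signal that far above background.

You could conclude that the fractions contain active, epoxomicin-sensitive proteasome with chymotrypsin-like activity, very likely including 19S-capped forms. I would pool them and use them that day.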